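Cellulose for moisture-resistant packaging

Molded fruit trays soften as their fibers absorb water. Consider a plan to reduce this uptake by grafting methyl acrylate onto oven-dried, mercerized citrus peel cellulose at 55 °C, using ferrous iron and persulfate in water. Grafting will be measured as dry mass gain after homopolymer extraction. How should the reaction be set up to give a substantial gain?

The decisive step comes a day before the reaction. Stir 0.5 g of fiber slowly in 100 mL of room-temperature water for 24 h, then graft in that suspension for 120 min. This raises the mass gain of citrus cellulose from roughly 2% to more than 80%.

A poor yield naturally suggests interference by oxygen or iron. Yet with soaked fiber and distilled monomer under a condenser, excluding air brings no improvement, and halving the iron reduces grafting. For the tray fiber, therefore, schedule the soak and keep iron equimolar with persulfate.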